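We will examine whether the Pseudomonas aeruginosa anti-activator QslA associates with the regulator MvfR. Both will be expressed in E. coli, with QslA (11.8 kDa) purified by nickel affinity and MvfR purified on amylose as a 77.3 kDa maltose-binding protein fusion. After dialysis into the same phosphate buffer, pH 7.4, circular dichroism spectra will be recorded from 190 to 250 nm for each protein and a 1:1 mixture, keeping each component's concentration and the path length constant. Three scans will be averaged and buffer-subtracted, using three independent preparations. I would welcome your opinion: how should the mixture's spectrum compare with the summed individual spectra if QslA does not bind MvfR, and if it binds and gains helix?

Your comparison relies on CD signals adding when soluble proteins leave each other unchanged. That should hold here, with matched buffer, concentrations and path length. It works most sensitively when the changing protein supplies much of the signal, though, and QslA is only about 13% of your mixture's mass at equimolar amounts. As a rough estimate, ten newly helical residues among some 800 would strengthen the 222 nm signal by about 3%. That calls for careful pipetting, but it limits sensitivity without changing the direction.

I also considered QslA binding to MBP. It would have to bind appreciably at low micromolar concentrations and change structure in doing so, which is unlikely for an unrelated, generally inert tag. An MBP-plus-QslA spectrum would be a simple confirmation of a positive result.

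Without binding, expect the mixture to match the summed spectra within error, adding buffer-subtracted raw ellipticities. With binding and helix gain, expect it to be modestly more negative at 208 and 222 nm and more positive near 192 nm, so that mixture minus sum resembles a helical spectrum. That difference would not identify which partner gained helix, and matching spectra would not exclude binding with little structural change.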